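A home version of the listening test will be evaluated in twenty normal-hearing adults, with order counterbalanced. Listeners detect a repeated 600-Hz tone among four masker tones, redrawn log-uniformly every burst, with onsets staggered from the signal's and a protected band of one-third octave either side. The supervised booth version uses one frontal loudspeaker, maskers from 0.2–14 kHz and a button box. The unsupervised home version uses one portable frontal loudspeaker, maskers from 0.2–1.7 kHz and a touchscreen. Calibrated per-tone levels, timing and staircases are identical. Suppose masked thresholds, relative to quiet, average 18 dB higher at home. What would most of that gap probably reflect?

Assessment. The two versions differ in setting, hardware and masker range, and each candidate has to be judged against a shift of 18 dB, about sixtyfold in signal power. Distraction and touchscreen errors could plausibly add a few decibels, but general inattention also affects the quiet threshold and partly subtracts out. Steady household noise would raise the quiet threshold more than the masked one, narrowing the gap. Counterbalancing removes most of any practice effect.

Room reflections and head position can alter individual tone levels by several decibels. However, the signal's path is common to the quiet and masked measurements, and masker errors largely average across redrawn frequencies. Both versions are frontal, so neither offers spatial release. A calibrated portable loudspeaker at moderate levels should produce distortion too weak to dominate.

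The masker range changes considerably more. Excluding the protected band, four tones occupy about 5.5 octaves in the booth and 2.4 at home, making them 2.3 times denser. That adds only about 3.5 dB of average power near the signal. The protected band, roughly 476–756 Hz, also keeps them outside the central 90 Hz or so of the auditory filter, so extra energetic masking should be modest.

Confusion between tones need not scale with power. The average number of maskers within an octave of the signal rises from one to 2.2 per burst, while bursts with no such neighbor fall from about a third to 4%. Many booth maskers lie several octaves away and are easily ignored. At home, nearby tones continually offer competing sequences, making the repeating signal harder to hear as a separate stream. Staggered onsets help in both versions but do not remove this competition, which can move thresholds by tens of decibels.

Most of the gap therefore probably reflects greater informational masking from the compressed masker range. Confidence is fairly high in that ranking, though lower in the exact share. The booth comparison should use 0.2–1.7 kHz maskers before any difference is attributed to home testing.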